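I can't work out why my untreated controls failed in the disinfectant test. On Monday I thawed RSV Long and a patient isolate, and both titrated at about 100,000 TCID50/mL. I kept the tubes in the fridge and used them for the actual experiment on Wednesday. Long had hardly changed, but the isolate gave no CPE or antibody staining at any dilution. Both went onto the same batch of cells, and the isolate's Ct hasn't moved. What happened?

Your isolate most likely lost its infectivity during the two days in the fridge. Many RSV clinical isolates are less stable at 4°C than at 20°C, and some lose all detectable infectivity within a day, while lab strains like Long generally hold up. The likely reason is that cold makes F lose the prefusion shape it needs for entry, and rewarming won't rescue the virus. The unchanged Ct fits, because PCR still detects RNA from inactive particles, and Long shows that the cells and staining worked.

Isolates vary, so I'd confirm it. These are the possibilities, likeliest first:

1. The isolate is particularly unstable in the cold. The fix is to use it straight after thawing.
2. Its storage conditions were harsher than Long's. Low protein or a pH rise in bicarbonate medium speeds inactivation, so check whether the tube has turned pinker. Use matching medium with 25 mM HEPES in small, tightly capped tubes.
3. Something on Wednesday affected only the isolate, such as a dilution error or greater sensitivity to any drying or neutraliser step in the control. Titrating before and after that procedure will locate the loss.

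To separate these, thaw a new aliquot and titrate it immediately, after the mock treatment, and after 24 and 48 hours at both 4°C and 20°C, with Long alongside. A greater loss at 4°C confirms cold sensitivity. Titrate the leftover tube directly too. If it's still infectious, Wednesday's procedure was responsible. Read by immunostaining, since isolates can give subtle CPE.

For the repeat, thaw single-use aliquots quickly at 37°C, keep them at about 20°C and use them within an hour or so. Don't assume ice is safe for this isolate. Titrate untreated controls at the start and end of the session. If a hold is unavoidable, keep it short and at 20°C. Sucrose can stabilise RSV, but validate it first because additives can alter disinfectant performance.

Wednesday's isolate results can't be used, although Long's can stand if its other controls passed. Also, 100,000 TCID50/mL leaves little room to show a four-log reduction after dilution and neutralisation, so you may need a stronger stock or large-volume plating.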